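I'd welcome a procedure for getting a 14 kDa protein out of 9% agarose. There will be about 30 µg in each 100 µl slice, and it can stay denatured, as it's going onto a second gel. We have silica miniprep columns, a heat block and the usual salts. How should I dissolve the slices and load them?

You'll be melting the sample and then trusting a solid support to take it up and hand it back. It is natural to tune only the uptake, but heat can leave molecules in a state that sticks and stays stuck.

With protein on silica, that seems to be the largest loss. The probable explanation is oxidative crosslinking while the gel dissolves. If you borrowed a DNA recipe, you would see little protein escaping during loading, yet collect only a small part of your 30 µg.

The protection is a thiol reductant, and it must go in before the heat, because it won't rescue the yield from the elution buffer alone. To each slice add 1 ml of 7.5 M NaI and 400 µl of 3.75 M NaCl, giving 5 M and 1 M. Add 15 µl of fresh β-mercaptoethanol, about 1%. Bring the pH just below 5, which helps somewhat under 25 kDa. Now heat until the gel has just dissolved, spin it through in portions, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8.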